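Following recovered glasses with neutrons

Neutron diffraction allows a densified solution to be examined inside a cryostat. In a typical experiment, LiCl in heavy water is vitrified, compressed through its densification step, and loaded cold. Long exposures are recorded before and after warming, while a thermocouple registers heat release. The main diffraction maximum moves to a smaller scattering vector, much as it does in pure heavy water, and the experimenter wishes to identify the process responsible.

Relaxation and polyamorphism can connect nearly identical end states at nearly identical temperatures, whichever radiation records them. Their glass transitions distinguish them. Scan a pressure-annealed portion calorimetrically through the exotherm, stopping before crystallization, then anneal near 128 K for 30 minutes, cool, and repeat. Polyamorphism gives the dense state its own lower transition. Relaxation gives both states one large transition like a concentrated solution's, though finding this only in the expanded state proves nothing. Use short exposures every 2 K to seek coexisting maxima. Reports conflict, so validate the distinction with your own deuterated references.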